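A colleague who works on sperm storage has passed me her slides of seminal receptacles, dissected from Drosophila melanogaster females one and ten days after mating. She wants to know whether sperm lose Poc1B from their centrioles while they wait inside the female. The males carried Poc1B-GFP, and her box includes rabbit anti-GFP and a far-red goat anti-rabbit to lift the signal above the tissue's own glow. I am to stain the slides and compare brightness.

The tissue is female, but the cells inside are mature fly sperm. Their centriolar region attracts most goat and donkey IgG secondaries regardless of primary, and that could mask a real loss. I'll replace both antibodies with a far-red anti-GFP VHH, leaving no mammalian IgG in the stain. I don't know how storage affects the binding, and nanobodies are only lightly tested here. My blank will therefore be stored sperm from GFP-free males at both times, stained and imaged identically, with no spot allowed. Early testis stages could falsely reassure me.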